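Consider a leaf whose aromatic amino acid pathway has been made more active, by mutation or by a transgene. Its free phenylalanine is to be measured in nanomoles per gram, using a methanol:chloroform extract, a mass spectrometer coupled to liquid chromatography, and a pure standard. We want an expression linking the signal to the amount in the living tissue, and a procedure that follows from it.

The usual approach partitions against water and validates with a phenylalanine spike, but that tests for losses and misses phenylalanine created in the tube.

Write the signal, in phenylalanine equivalents, as S = P + cA + k(1 − c)A. Here P is native phenylalanine, A is its precursor arogenate, c is the fraction converted during preparation, and k is the response from any co-eluting arogenate, which forms phenylalanine ions after the column. A spike simply adds to P, so recovery looks perfect whatever the other terms are.

Unbuffered, c is roughly 0.5, enough to inflate arogenate-rich Arabidopsis values as much as sixfold. Bring it down to 0.01–0.05 by working cold, partitioning with pH 10 buffer (1% 2-amino-2-methyl-1-propanol) and redissolving the freeze-dried upper phase in 80% methanol containing 1 mM NaOH.

Remove k by separating the compounds chromatographically and integrating only at the phenylalanine standard's retention time.

For untested material, where the error's size is unknown, prepare split control and high-activity extracts both ways. Agreement means the bias is small. If only phenylalanine is higher with water, and tyrosine and tryptophan match, adopt the alkaline preparation.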